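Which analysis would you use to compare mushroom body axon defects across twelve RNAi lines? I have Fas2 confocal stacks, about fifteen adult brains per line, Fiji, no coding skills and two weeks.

I'd use blinded manual scoring and compare the percentage of defective brains per line. Mushroom body defects are usually obvious by eye, and 180 stacks should take three or four days.

Have a colleague code the filenames, then define your categories on about twenty brains: normal, missing, thin, short or misdirected lobes, plus beta lobe midline crossing. Score alpha and beta lobes separately in both hemispheres, treating gamma cautiously because its Fas2 staining is weak. Scroll through the slices, since projections can fake fusion, and exclude torn brains. Note when a missing lobe has a thickened partner, which suggests misrouting rather than failed growth.

Count each brain once. Compare each line with the driver crossed to a matched RNAi control using Fisher's exact test, with Holm correction for twelve comparisons. Prism or an online calculator will do this without code. Plot stacked bars with sample sizes, and have someone independently rescore thirty brains.

If the defects are mainly subtle thinning, measure lobe width at a fixed landmark with Fiji's line tool, average per brain and use ANOVA with Dunnett's test. Save 3D segmentation for hits where volume matters.

Fifteen brains will only reveal strong effects, so treat weak results as inconclusive and confirm your best hits with an independent RNAi line.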